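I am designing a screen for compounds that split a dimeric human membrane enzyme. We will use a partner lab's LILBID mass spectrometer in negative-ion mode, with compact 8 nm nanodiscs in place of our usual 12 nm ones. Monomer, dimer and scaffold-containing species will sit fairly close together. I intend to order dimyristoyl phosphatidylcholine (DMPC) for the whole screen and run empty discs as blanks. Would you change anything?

I would order dimyristoyl phosphatidylglycerol (DMPG) too. Residual lipids broaden peaks, and on empty discs DMPG leaves roughly half as many as DMPC, judged by width. Your smaller discs lower retention a little for both.

Don't substitute dioleoyl PG, which retains as much as dioleoyl PC. In all likelihood its longer or unsaturated chains help it stay. The scaffold might hold mainly tails, although that fails to explain the DMPG–DMPC difference, or negative scaffold ions might release anionic lipids that lack a long anchor.

Check both blanks by size exclusion. On the partner's instrument, raise the energy until scaffold monomers show resolved adducts, then fix it. Compare N = (lipid-bearing width − bare scaffold width) / lipid mass, using full widths at half maximum on a mass scale.

Then examine untreated enzyme for peak separation, activity and dimer content. Lipid alone can switch oligomeric state, as with E. coli MraY, and could mimic or mask a hit. If the enzyme remains an active dimer with clear peaks, run the whole screen in DMPG.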